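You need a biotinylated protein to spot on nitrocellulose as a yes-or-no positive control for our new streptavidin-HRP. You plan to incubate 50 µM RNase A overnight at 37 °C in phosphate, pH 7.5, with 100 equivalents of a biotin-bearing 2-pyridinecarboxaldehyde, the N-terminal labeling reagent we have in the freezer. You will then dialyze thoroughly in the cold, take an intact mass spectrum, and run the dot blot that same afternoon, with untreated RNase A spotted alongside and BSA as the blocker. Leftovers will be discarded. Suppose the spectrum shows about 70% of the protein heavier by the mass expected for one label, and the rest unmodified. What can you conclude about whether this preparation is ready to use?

The reagent first forms an imine with the N-terminal amine, then closes onto the neighboring backbone nitrogen to make a ring. RNase A has a free N-terminus and no proline in the second position to prevent that. Lysines can form imines too, but those should fall apart during dialysis. A single addition of the expected mass on about 70% of the protein therefore fits the intended product, and the exact site hardly matters for this control.

Free biotin reagent could compete for streptavidin if it came through, but thorough dialysis should remove nearly all of it, and membrane washes will remove more. With the excess gone, the label can also slowly come off, because the ring formation is reversible. That would matter over long or warm storage. Here the dialysis is cold, the spectrum is taken afterward, and the blot follows within hours, so I expect little further loss. You aren't keeping any leftovers.

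On the membrane, some of this small protein may wash away, and some biotin may be buried against the surface. Still, one microliter at anything near 50 µM carries tens of picomoles of label, far more than HRP detection normally needs. The unmodified 30% merely takes up a little space, and even a sizable error in the spectrum's proportions wouldn't change a yes-or-no result.

At blocking and detection, BSA avoids the biotin that milk would bring. RNase A is basic and might attract some conjugate nonspecifically, but your untreated spot would reveal that. Its own enzyme activity has no way to generate a peroxidase signal.

I would call the preparation ready and run the blot that afternoon as planned, with no further purification. I'm quite sure it will carry enough biotin to do the job. A clear signal from the labeled spot, with the untreated spot blank or much fainter, will tell you that the new streptavidin-HRP both binds biotin and has active enzyme.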